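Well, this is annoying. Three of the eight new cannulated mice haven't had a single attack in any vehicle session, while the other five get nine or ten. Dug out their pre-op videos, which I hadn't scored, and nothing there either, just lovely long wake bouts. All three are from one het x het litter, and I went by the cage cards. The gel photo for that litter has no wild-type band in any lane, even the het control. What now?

Those three are probably hets or wild types miscalled as knockouts. A het control with no wild-type band means that reaction failed, so any het would have looked homozygous. Hets are likeliest if their mutant bands were real, and the long wake bouts without attacks before surgery fit that.

1. Take fresh ear samples from all eight and check their identities against the cards. Run the wild-type and mutant reactions separately, with known wild-type, het, knockout and water controls. Accept calls only if the het gives both bands.

2. If the wild-type band still fails, replace the primers and master mix, then try an annealing gradient, or send the samples to a genotyping service.

3. Pause drug sessions for the three and carry on with the five. Retype the littermates and anything else called with those reagents, especially mice now used as breeders.

4. If the three carry a wild-type allele, exclude them on genotype and report it. Start on replacements now if you need eight. If they really are knockouts, record overnight with chocolate and check orexin staining at the end, and don't drop them merely for having no attacks unless that was a preset criterion.

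Before future surgeries, require a valid genotype and a scored baseline night with clear attacks. The three may still be useful as controls for the drug's effects on sleep and movement.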